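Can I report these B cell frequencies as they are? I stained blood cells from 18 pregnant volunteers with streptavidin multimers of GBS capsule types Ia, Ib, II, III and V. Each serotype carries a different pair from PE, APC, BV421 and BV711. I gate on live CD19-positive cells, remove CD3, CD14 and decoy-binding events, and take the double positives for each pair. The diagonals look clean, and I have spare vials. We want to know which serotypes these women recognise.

Those gates would probably overstate your frequencies and credit the same cell to several serotypes. Look at your double positives in the other two colours. All five capsules carry terminal α2,3-linked sialic acid, which some B cells appear to bind through Siglecs. Such cells survive the dump, ignore the decoy and form a lovely diagonal, because they really are holding polysaccharide. Simply deleting them could also cost you specific cells, so thaw the spare vials and restain with a Siglec-9 block.

1. Make each colour of multimer separately, feeding in streptavidin until polysaccharide to streptavidin is 4:1 by moles. Quench with 28 µM biotin and clear aggregates for five minutes at 2,500 × g.
2. Give the cells 20 minutes on ice with viability dye and Fc block in PBS. Wash with PBS, 0.5% BSA and 2 mM EDTA, stain surface markers for another 20 minutes on ice, and wash again.
3. **Pre-block with 10 µg/mL unlabelled anti-Siglec-9**, such as R&D Systems MAB1139. Leaving it in after 15–20 minutes on ice is a sensible guess at the timing.
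4. Hold back a tube without multimers. Stain the rest on ice for 30 minutes, titrating around 2.5 µg/mL, and wash.
5. **Score a cell only if it has exactly the assigned two colours.** List cross-reactive cells on their own, as some may be genuine.

Support for this blocker is limited, and no correction factor will rescue your old files. Run some donors with and without it, looking for fewer multi-serotype binders and preserved single-serotype populations.

For specificity, 30 minutes with 100 µg/mL unmodified capsule should reduce only its own serotype. Include a different capsule to reveal competition for Siglecs, and check that antiserum-coated beads pick up just the matching probe. Your sixth, vacant colour pair estimates the detection limit, which can reach about one per 100,000 B cells.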